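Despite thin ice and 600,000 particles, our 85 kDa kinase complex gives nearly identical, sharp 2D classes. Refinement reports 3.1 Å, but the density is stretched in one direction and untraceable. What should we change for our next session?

This looks like preferred orientation, which makes the 3.1 Å misleading. Confirm it with the angular distribution and 3D FSC, then try these in order:

1. Freeze about 0.4 mg/mL protein with 200 µM of a lysine-rich cryo-EM additive peptide resembling cyclin B1's N terminus. It may broaden views, but is untested beyond a few kinase-cyclin complexes, so include a peptide-free control.

2. Add detergent just before freezing to keep particles off the air-water interface. Start with 4 to 8 mM CHAPSO, using three to five times more protein.

3. Collect at 30 to 40° tilt, ideally on gold foil grids, with patch CTF estimation. This also works with your existing grids, but costs resolution and only partly restores coverage.

4. If views remain limited, try graphene oxide with roughly tenfold less protein, trim flexible domains, or bind a Fab.

Compare conditions by 2D classification and 3D refinement of at least 500 movies each before committing. Meanwhile, repick your data with Topaz, since faint side views are easily missed, and rebuild the initial model ab initio.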